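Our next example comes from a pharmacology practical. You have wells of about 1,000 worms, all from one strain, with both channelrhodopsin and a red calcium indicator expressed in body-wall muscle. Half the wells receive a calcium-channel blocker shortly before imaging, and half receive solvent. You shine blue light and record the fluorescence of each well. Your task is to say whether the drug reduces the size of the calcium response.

Recall when peak height deceives us. If we stimulate motor neurons in a vesicle-loading or priming mutant, the muscle can reach a normal peak despite poor release, and we must look for fatigue over two minutes. But where is the channelrhodopsin today? It is in the muscle, so the stimulus bypasses transmitter release altogether. Go ahead with the ordinary analysis. Subtract the blue-light offset, calculate peak ΔF/F₀ for each well, and compare drug with solvent across independent replicates. A smaller peak means a smaller calcium response, which is what you were asked about.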